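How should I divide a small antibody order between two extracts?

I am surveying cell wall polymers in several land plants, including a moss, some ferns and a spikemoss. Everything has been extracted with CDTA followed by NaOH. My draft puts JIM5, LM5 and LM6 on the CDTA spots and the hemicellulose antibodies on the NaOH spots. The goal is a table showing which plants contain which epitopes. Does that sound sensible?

Put all your pectin antibodies, JIM5 included, on the spikemoss NaOH extract first, and add its CDTA extract as stocks permit. In spikemosses, it takes alkali to release homogalacturonan, galactan and arabinan epitopes effectively. Your draft could therefore enter three false absences in the table.

People often leave out JIM5 because it prefers partially methyl-esterified homogalacturonan and alkali removes esters. Nevertheless, it can bind material extracted with 4 M NaOH. Its performance after alkali differs among labs, so run LM19, which recognizes the unesterified polymer, beside it.

You can recover some stock by restricting xylan, xyloglucan and mannan antibodies to NaOH for the spikemoss. For any untested species or tissue, pilot the whole panel on both extracts. Using unsaturated spots from equal starting wall mass, divide each antibody's NaOH signal by the sum of its CDTA and NaOH signals. Omit an extract only when it consistently contributes next to nothing.

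Before listing any plant as low in pectin, measure sugars in its starting material, both extracts and the final residue.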